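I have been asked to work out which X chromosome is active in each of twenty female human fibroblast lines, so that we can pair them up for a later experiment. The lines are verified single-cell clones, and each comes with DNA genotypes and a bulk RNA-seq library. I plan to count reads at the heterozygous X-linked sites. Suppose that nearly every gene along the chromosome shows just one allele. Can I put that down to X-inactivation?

I should think about when a lopsided X would mislead me. In public bulk RNA-seq from several mammals, a small share of samples are imbalanced on the autosomes too. X-inactivation leaves autosomes alone, so the X ratio in those samples cannot be taken as a proportion of cells. If I had downloaded tissue samples and called their SNPs from the reads, I would fit two autosomes of about the X's size and put aside any sample with a folded estimate of 0.60 or more on either.

My lines, though, are verified clones. Every cell inherits its founder's inactive X, so expression from a single copy along the chromosome is exactly what inactivation produces. I have no unknown mixture of cells to estimate. The DNA also tells me which sites are heterozygous, so I won't mistake a silent allele for homozygosity.

I will correct mapping bias, leave out the pseudoautosomal regions and count at the genotyped sites, without demanding reads from both alleles. Some genes will escape silencing and show both. I will read the chromosome-wide pattern as X-inactivation and label each clone by the alleles it expresses.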